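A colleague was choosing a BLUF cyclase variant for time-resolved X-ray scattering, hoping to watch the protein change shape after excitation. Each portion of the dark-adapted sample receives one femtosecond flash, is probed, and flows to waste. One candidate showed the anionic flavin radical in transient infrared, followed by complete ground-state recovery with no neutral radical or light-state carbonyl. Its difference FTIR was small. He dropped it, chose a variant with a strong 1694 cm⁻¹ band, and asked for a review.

Rejecting a variant on infrared evidence is routine, and it can fail when the goal is catalysis under continuous light. Rare activation events can then accumulate, and protein active in darkness contributes turnover without a difference signal. Here, however, each portion gets one flash and is discarded. Nothing builds up, and any pre-activated protein would cancel from the scattering difference too. Conversion per flash is what he needs, and transient infrared measures it. His choice is sound, and he should proceed with the strongly converting variant.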